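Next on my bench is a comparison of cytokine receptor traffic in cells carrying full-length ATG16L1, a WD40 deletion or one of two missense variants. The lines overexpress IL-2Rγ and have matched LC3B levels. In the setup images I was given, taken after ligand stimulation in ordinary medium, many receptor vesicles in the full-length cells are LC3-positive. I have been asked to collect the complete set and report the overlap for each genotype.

I will stimulate with ligand alone and score the cells as usual. Bafilomycin A1 pretreatment is useful when a receptor barely overlaps with LC3 even in full-length cells, as happens with IL-10RB, probably because its visits are brief. My receptor is overexpressed IL-2Rγ, and its overlap is already plain without any drug, so there is no hidden signal to recover. I will report each cell's LC3-positive share of receptor vesicles alongside its total vesicle count, and check that the full-length and deletion controls differ before ranking the variants.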